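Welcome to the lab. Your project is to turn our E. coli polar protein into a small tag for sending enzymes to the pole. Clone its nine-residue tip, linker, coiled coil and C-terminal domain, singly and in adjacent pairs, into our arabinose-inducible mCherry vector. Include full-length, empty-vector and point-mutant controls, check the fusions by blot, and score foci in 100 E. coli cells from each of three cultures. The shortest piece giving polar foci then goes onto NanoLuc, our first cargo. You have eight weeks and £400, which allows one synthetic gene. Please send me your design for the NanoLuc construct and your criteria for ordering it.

I have only one gene to order, so I need to know what a polar focus would prove. In E. coli, misfolded proteins collect at the poles because the nucleoid excludes them. A truncated domain or unpartnered coiled coil could therefore win my screen by aggregating, and mCherry can remain fluorescent in such deposits. The blot would reveal cleavage, but an aggregated fusion can run at exactly the right size. The point mutant helps validate the full-length protein without telling me why a fragment clusters.

Sampling worries me less, as 300 cells across three cultures should separate strong candidates from weak ones. A fragment might also reach the pole by binding the native protein, but that would still give a usable tag in this host.

The harder risk is that mCherry contributes to the foci. Even if it is diffuse alone, weak self-association could combine with a sticky peptide to produce clusters that vanish with another cargo. I cannot say how likely that is, though I would be especially wary if the nine-residue tip won. Ordering that fusion could spend the budget on a false lead, and luminescence from a culture would not reveal the mistake.

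My design is the fragment at the same terminus as in the screen, joined through a (GGGGS)2 linker to HA-tagged NanoLuc in our arabinose vector, with restriction sites around the fragment so I can replace it by PCR and with HA allowing localisation by immunofluorescence. Before ordering, I will replace mCherry in the best two candidates with monomeric superfolder GFP from a borrowed plasmid. I will order by week four, using the shortest piece that is intact on the blot and matches the full-length polar pattern with both reporters at the lowest detectable induction. If none passes, I will use the full-length protein.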